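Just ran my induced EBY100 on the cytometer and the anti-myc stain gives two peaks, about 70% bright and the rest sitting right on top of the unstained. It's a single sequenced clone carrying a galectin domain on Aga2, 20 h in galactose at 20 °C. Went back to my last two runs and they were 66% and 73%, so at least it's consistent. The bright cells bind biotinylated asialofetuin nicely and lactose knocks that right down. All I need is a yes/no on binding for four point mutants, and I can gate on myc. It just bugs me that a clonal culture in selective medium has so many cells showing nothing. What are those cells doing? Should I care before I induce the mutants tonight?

That's normal for EBY100, and 70% is good display, so induce tonight. Many negatives have lost the CEN plasmid and linger despite selection, while others failed to induce or are young daughters with little surface protein. They make a handy internal negative control.

For the mutants:

- Induce wild type alongside under the same conditions, and include a lactose control for each.
- Gate on myc and compare asialofetuin signal at similar myc brightness, so lower display doesn't masquerade as lost binding.
- Treat a mutant with almost no myc as uninterpretable, since it may be misfolded.

Asialofetuin is multivalent and can mask a sizeable affinity drop, so read a positive as "still binds" rather than "unchanged".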